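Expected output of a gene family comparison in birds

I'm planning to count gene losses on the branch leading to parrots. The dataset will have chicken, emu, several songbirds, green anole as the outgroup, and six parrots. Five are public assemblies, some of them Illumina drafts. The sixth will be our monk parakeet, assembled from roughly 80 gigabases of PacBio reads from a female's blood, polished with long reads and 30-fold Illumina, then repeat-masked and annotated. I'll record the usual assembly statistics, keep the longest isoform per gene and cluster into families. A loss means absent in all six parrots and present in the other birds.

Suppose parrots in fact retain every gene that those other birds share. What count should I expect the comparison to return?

If parrots retain every shared gene, the count should be zero or close to it.

What could inflate it is that a gene missing from an assembly or annotation looks like a gene lost. Illumina bird drafts tend to omit the same GC-rich genes on small chromosomes, so their agreement alone would be weak evidence. Your rule, however, also requires absence from the monk parakeet. Eighty gigabases over a genome of roughly 1.2 gigabases gives about 65-fold long-read coverage, which should recover most such regions, and Illumina polishing corrects most of the indels that disrupt gene models. The hardest genes will usually be missing from some of the other birds too, and so will not qualify. Finding a gene in just one of six parrots removes it from the list.

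Expect a count near zero, then. A few stragglers among thousands of shared families may come from annotation or clustering errors, and searching those proteins directly against the parakeet assembly should resolve them.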